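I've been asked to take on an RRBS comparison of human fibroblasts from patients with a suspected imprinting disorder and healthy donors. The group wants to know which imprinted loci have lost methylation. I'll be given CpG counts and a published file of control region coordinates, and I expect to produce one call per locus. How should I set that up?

I should count covered CpGs and plot both groups inside, between and beside the intervals before scoring. In mouse embryonic stem cells lacking maternal DNMT3L, strict overlap misses about half to nearly all RRBS hits at some loci. Whether these human boundaries hold is unsettled, so I'll assume neither answer.

The sign to look for is adjoining CpGs near 50% in donors and very low in patients. Loci with nothing covered are unassessable. I'll keep boundaries whose covered neighbours lack that pattern, merge or extend those with it, and record the changes before making my calls.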